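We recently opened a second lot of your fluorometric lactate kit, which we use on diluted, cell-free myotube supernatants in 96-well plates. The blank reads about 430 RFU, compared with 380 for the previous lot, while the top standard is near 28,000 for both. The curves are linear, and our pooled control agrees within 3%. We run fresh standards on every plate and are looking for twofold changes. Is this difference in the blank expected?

Yes, a difference of that size is normal between lots, and you can carry on with the new kit. The extra 50 RFU is less than 0.2% of your top standard and probably reflects slightly different background fluorescence in the probe. Your fresh standards account for that offset, and the pooled control agreeing within 3% is good evidence that both lots give the same concentrations. It will not affect your ability to see a twofold change.

Your usual routine is all you need:

1. Subtract each plate's own blank and compare calculated concentrations, since raw RFU varies between runs.
2. Choose dilutions that keep samples above the lowest nonzero standard, with room for a twofold change in either direction.
3. Keep running the pooled control, and note the date of the lot change in your records.

I would only look into it if the blank climbed steadily over successive runs or the control moved outside its usual range. In that case, try a fresh probe aliquot first, because these probes gain background with light exposure and repeated thawing.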